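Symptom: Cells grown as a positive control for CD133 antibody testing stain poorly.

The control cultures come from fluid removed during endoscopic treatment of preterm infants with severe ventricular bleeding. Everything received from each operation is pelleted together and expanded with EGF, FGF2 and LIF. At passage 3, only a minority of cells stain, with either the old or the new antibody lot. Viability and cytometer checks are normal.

Likely cause: The starting material included irrigation fluid. Cultures from the undiluted cerebrospinal fluid (CSF) are typically around 60% CD133-positive, whereas those from the washes tend to reach less than half that share. Combining them probably lowers the proportion. Adding antibody cannot correct this, and expansion in stem cell medium does not close the gap by passage 3.

Remedy: Change the collection for the next donor.

1. Have the surgeon gently fill a 50 mL syringe from the outflow channel before irrigation starts, taking whatever volume is clinically appropriate.
2. Mark it as the first draw, and add no later fluid to it.
3. Spin it at 370 × g for 10 minutes and plate the pellet on Matrigel in your stem cell medium.
4. Stain at passage 3. If the control must be purer, use magnetic CD133 sorting after expansion.

Verification: This advice rests on few donors, who vary widely. Grow some wash fluid separately from the same infant, and stain both cultures at the same passage with the trusted antibody lot.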